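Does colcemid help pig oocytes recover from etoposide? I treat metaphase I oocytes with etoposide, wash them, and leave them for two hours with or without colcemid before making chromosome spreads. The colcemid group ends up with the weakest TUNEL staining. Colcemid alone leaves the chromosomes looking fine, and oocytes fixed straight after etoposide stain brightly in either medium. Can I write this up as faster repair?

Run comet assays on oocytes that were damaged and then recovered in colcemid before you claim that. In mouse oocytes, damaged bivalents recovering without microtubules become disorganised, and TUNEL can fall below the level in repairing controls while substantial damage remains. The labelling enzyme probably cannot reach the breaks. That explanation is inferred, and the evidence concerns nocodazole in mice, so it needs testing in your system.

Your controls would miss this problem, because the disorganisation develops during recovery and needs both damage and spindle loss.

Start with your existing spreads, and compare the fraction of cruciform bivalents between groups. Stain SMC3 and SMC4 to score the chromosome axes if you can. Where structure differs, distrust the intensity comparison.

Then collect undamaged, freshly damaged and recovered oocytes in both media for comets, in which lysis removes the dependence on enzyme access. For each assay and replicate, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged). Claim faster repair only if both assays support it. Weak staining with persistent tails and disorganised bivalents means TUNEL is missing damage.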